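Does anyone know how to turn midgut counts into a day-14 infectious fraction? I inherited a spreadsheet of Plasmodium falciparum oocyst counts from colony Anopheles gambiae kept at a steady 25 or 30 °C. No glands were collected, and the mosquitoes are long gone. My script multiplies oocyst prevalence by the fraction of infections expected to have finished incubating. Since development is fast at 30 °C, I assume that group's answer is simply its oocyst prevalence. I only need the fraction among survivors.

An oocyst-positive mosquito kept at 30 °C usually never becomes gland-positive. In this laboratory pairing, conversion from oocysts to gland infection is almost complete at moderate temperatures, but it plunges beyond 28 °C. Fast incubation tells you only when the successful minority will finish.

Your script needs a third factor: p(14) = O × C × F(14). O is your oocyst prevalence, C is conversion at that temperature, and F(14) is the fraction of successful infections completed by day 14. Set C close to 1 at 25 °C and to roughly 0.15 at 30 °C. In the hot group F(14) is nearly 1, so an oocyst prevalence of, say, 60% would imply only about 9% infectious.

To carry the uncertainty through, draw repeatedly from distributions for O and C and multiply the draws, letting the hot C span roughly a tenth to a fifth.

Label that value as borrowed, because the evidence is sparse and covers only constant laboratory temperatures. If you can arrange a new feed, check it by dividing the final, stable gland prevalence by oocyst prevalence.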